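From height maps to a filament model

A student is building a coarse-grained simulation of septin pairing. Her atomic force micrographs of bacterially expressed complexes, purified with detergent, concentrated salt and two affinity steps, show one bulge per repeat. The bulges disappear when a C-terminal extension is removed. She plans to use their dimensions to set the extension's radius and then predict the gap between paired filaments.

A radius taken straight from these bulges could count lipid as protein and distort every predicted gap. E. coli lipid appears able to survive such purification on septins. It would share the extension's periodicity and be lost along with it, so the deletion settles nothing. Because this interpretation lacks chemical confirmation, analyze chloroform and methanol extracts of each construct for phospholipid and detergent, alongside a blank. If lipid is found, wash the immobilized protein with CHAPS, remove the detergent, confirm that the complexes are intact and depleted of lipid, and take the radius from new images.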